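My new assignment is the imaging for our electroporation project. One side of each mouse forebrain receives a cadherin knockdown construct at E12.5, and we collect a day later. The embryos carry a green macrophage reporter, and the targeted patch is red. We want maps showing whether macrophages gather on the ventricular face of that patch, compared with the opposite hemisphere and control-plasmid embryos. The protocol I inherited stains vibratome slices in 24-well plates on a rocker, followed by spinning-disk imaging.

What stands out is that the cells I must map would face open buffer through every wash. They have no tissue around them, and bare slices shed them unevenly, leaving some areas normal and others nearly empty. That could look exactly like local recruitment. Neither the opposite hemisphere nor a correction factor can cancel patchy loss. Cryosections on slides would not rescue me, since the cells detach there too.

I need to immobilize them as soon as the lumen is open.

1. I will fix the brains, starting with 4% paraformaldehyde, and cast them in agarose without opening the ventricles.
2. I will cut slices of about 500 µm on the vibratome.
3. I will move each slice just once and gently drop more agarose over it, trying 2–3% low-melting gel near 37°C. The whole map depends on this second coat.
4. I will lay a coverslip on top and take it away when the gel is firm.
5. I will label CD206 and ZO-1 with the coat left on, piloting incubations of one to three days.
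6. I will plot signal against depth on the spinning disk, then collect stacks where labeling is uniform and the cut faces are well clear. If it cannot see that deep, I will use a point-scanning confocal.
7. For each region, I will score attached cells per surface area, cells inside the wall per volume, and loose luminal cells as their own category, using closely stage-matched embryos.

This approach has only modest support, from a single laboratory, and our knockdown might itself change how well macrophages stick. I will therefore record the green cells before and after staining in both targeted and control tissue. If new gaps or clusters appear, or cells turn up on the glass, I must fix the handling before interpreting any map.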